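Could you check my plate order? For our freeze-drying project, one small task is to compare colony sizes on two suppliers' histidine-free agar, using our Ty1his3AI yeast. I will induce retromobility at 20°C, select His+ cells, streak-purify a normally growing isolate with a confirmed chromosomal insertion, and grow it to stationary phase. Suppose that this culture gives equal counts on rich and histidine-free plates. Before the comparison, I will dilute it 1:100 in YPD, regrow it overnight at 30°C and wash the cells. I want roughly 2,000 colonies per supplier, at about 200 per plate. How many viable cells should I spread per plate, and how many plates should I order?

We begin with a rare event, since only a small fraction of cells induced at 20°C become His+. That rarity stops mattering once we have selected and streak-purified one. Our isolate carries a chromosomal HIS3 copy with the artificial intron already removed, so its descendants inherit the phenotype without having to transpose again. The equal counts on rich and histidine-free plates confirm that essentially every colony-forming cell in the stationary culture has it.

Then we release selection in YPD, where any cell that loses the marker can grow, only to go uncounted on the test agar. A 1:100 dilution allows about six or seven doublings. Recombination between the element's terminal repeats, or conversion by another Ty1, can remove HIS3, but these events are orders of magnitude too rare to dent our count in that time. Nor should the rare losers take over, because the isolate grows normally and they would need an enormous advantage.

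We might worry more if the marker sat on unintegrated DNA or a plasmid, but the confirmed insertion settles that. Silencing at the insertion site is conceivable, though substantial switching should already have shown up as unequal counts. Further transposition is low at 30°C and would not remove the existing copy anyway, since Ty1 moves by copying itself.

Washing removes carried-over histidine, and any cells lost with the supernatant do not matter when we set the dose from the washed suspension. Cells coming from YPD may lag briefly while they turn on biosynthesis, but should still form colonies. We can therefore expect about one colony per viable cell, and 2,000 divided by 200 gives ten plates for each agar.

Let's spread about 200 viable cells per plate and order ten plates from each supplier, twenty in total. We can be very confident that the overnight growth in YPD calls for no correction.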